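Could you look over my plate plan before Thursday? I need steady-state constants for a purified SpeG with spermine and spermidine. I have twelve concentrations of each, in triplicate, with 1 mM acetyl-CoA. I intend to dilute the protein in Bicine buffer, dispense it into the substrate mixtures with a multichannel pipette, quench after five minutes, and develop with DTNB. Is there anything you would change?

Yes, make acetyl-CoA your final addition, and never dilute the protein without polyamine. SpeG binds polyamine allosterically too, which seems to prime it. Your plan could put efficiency three orders of magnitude too low and bend a hyperbolic spermine curve into a sigmoid.

Store it with 4 mM of the relevant polyamine and make a 40× stock in 0.4 mM, remembering that this contributes 10 µM to each reaction. Pre-incubate at every concentration, lengthening the wait until rates plateau. How much priming alone contributes remains uncertain, so include an otherwise identical unprimed series.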